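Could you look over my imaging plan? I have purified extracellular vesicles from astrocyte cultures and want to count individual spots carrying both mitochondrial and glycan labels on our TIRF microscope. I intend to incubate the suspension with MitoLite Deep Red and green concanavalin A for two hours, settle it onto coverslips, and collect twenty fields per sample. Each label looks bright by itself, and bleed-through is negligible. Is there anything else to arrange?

Your two labels share a tube from the first minute. Despite having separate targets, concanavalin A can leave MitoLite barely detectable under those conditions, and clean optics cannot fix that. Stain with MitoLite alone in darkness, trying one hour, then introduce the lectin for the second hour without washing. Image matched single-label coverslips with identical loading and settings, and compare spots per area in each color. If dual labeling loses more than replicate variation explains, extend the first incubation or reduce the lectin. This comparison matters because the remedy remains unconfirmed in microscopy.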